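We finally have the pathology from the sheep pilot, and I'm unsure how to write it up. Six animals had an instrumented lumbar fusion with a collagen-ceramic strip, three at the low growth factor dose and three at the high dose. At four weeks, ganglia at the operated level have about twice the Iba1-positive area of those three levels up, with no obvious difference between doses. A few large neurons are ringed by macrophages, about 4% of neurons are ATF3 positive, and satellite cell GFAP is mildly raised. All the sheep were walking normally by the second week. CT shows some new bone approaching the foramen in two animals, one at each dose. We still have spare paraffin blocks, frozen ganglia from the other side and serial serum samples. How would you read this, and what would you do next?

I'd read this as a mild, local ganglion response with stress or injury in a small fraction of neurons, and no cause established yet. My best bet for the ATF3 is the surgery and instrumentation. The macrophages could just as well reflect the strip, since resorbing collagen can recruit them to nearby ganglia, probably even without contact, though that is uncertain for your material in sheep. Next comes the growth factor, either directly or through new bone. Three animals per dose can't exclude a dose effect, and normal walking doesn't exclude pain or sensory change.

You could write: "At four weeks, operated-level ganglia showed approximately twice the Iba1-positive area of ganglia three levels cranial, occasional perineuronal macrophage rings, ATF3 in about 4% of neurons and mildly increased satellite cell GFAP, without an evident dose relationship. All animals walked normally by week two. New bone approached the foramen in one animal per dose. The carrier may have contributed to the macrophage response, but the contributions of surgery, carrier and growth factor could not be separated."

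I'd then work in this order:

- Compare each animal's histology with its CT, by side, including screw position. Worse findings in the two with bone near the foramen would suggest encroachment, while similar findings in all six would argue against it.

- Have the spare blocks read blind with H&E for neuronal degeneration and Nageotte nodules. Whether the ringed neurons are dying matters most for calling this adverse. Count ATF3 at both levels, and check any attached roots for axon and myelin damage.

- Use the frozen ganglia for a small qPCR panel, such as ATF3, CD68, IL6 and CCL2, if you need to know whether the response is bilateral.

- Keep the serum frozen unless you need exposure or antibody data, since it says little about a local reaction.

The next study needs instrumented controls with no graft, with the strip alone and with autograft. Comparing the first two separates the strip from surgery. Add a later endpoint at 12 to 26 weeks, serial CT and sensory testing. That will show whether the response resolves and whether the bone keeps advancing, which four weeks is too early to judge.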